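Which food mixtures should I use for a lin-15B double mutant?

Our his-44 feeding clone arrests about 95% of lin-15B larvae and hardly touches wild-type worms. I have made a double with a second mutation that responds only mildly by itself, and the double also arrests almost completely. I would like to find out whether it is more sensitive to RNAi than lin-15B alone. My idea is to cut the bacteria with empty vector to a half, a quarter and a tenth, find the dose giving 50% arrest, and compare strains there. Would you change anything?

I would move nearly all of those plates into the range between half strength and full strength.

Seeing 95% arrest does not mean you have a large excess of RNAi. Arrest probably requires knockdown past a threshold, and a clone that hardly touches wild type may only just carry lin-15B over it. Swapping a third of the culture for vector can then take you from almost complete arrest to almost none. All three of your dilutions could land below the transition.

1. Bring the his-44 and vector cultures to the same density. Per mL of mixture, use 1,000, 850, 750, 670 or 500 µL of his-44 culture, with vector making up the balance.

2. Try these on lin-15B, your more sensitive single. Add the double if you can spare the plates.

3. Select the strongest mixture at which roughly 5–20% of lin-15B larvae arrest. You can drop the search for 50%. That point is hard to hit on a steep curve, and a baseline near the floor leaves more room for the increase you hope to detect.

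4. If arrest vanishes between adjacent mixtures, try the double on the weaker one or make an intermediate. Dilute beyond half strength only if arrest is still common there.

5. Score the double and both singles on plates from a single batch, because small dose differences matter here. Give every genotype a vector-only control, and avoid high temperatures, which arrest many synMuv B mutants without any RNAi. If all strains sit at the floor or all at the ceiling, change the dose before concluding anything.

6. Check the result with another, inherently weak clone, such as myo-2. Claim separate pathways only if the double exceeds both singles and both alleles are null.

These ranges rest on very limited evidence from a different clone. Your strain and induction conditions may shift the window, which the pilot will reveal.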